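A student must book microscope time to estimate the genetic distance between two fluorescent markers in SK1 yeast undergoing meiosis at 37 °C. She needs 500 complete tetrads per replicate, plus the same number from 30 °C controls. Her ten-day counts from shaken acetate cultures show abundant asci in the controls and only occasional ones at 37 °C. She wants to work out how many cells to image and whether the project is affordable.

**1. Should she base the budget on these counts?**

No. They reflect the culture method as well as the heat. At 37 °C, SK1 may barely sporulate in liquid while most cells form asci on agar. Budgeting from flasks could make a feasible project look impossible, and using less heat or a brief pulse would answer a different question.

**2. What should she do first?**

She should grow three colonies separately overnight in 5 mL YPD at 30 °C, pellet gently, and resuspend each in 450 µL sterile water. She then spreads 150 µL per plate on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Both temperature groups stay on plates for ten days before being scraped into water.

**3. How does she then calculate the imaging load?**

She counts at least 200 cells twice and divides 500 by the fraction that are four-spored asci. If that fraction were one quarter, she would need about 2,000 cells, plus a margin for tetrads failing the 2:2 marker check. Including incomplete asci would underestimate the work.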